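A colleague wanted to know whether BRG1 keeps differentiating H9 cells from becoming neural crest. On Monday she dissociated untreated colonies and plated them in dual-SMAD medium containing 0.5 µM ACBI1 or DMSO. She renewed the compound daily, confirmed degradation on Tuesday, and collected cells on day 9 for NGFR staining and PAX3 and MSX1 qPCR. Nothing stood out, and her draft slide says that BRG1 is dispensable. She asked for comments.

This schedule cannot support that conclusion. Although ACBI1 acts quickly, dosing from induction onward can miss the crest and dorsal response, perhaps because BRG1 or its chromatin effects linger through the first hours. Tuesday's blot cannot exclude that. Repeat with compound added on Sunday, 24 hours ahead, in pluripotency medium. Verify BRG1 loss and retained OCT4 and NANOG on Monday, then dose through day 9 alongside DMSO. To locate the sensitive period, add arms starting on days 0–3 and, separately, pretreated arms washed out on days 0–3.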